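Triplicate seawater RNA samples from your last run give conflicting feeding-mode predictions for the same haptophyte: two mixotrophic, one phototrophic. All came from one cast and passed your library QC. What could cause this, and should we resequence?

I wouldn't resequence yet. The likeliest cause is a borderline prediction, because many haptophytes photosynthesise and feed at once, and a little noise can flip the label. Look at the three class probabilities first. If they are similar and near the boundary, the replicates essentially agree.

Next most likely is thin coverage of that haptophyte in one sample, which whole-library QC won't catch. Compare its assigned reads and detected gene families, then subsample the two mixotrophic replicates to the third's haptophyte read count about 20 times. If they start coming out phototrophic, depth explains it.

If the odd sample is well covered and confidently different, check the cast log for a different bottle, depth or wait before filtering, since expression can shift within tens of minutes. Shifts in other taxa from that filter would point to handling. A change confined to this bin suggests a different mix of related haptophytes, so try finer taxonomic assignment.

Resequencing is worthwhile only if coverage is the problem and the library's duplication rate is low. If duplication is high, make a new library from leftover RNA or a spare filter. Otherwise, pool the reads for one overall call and report it as provisional alongside the two-to-one split, keeping the odd replicate unless you find a fault. On the next cast, a labelled prey incubation would test feeding directly.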